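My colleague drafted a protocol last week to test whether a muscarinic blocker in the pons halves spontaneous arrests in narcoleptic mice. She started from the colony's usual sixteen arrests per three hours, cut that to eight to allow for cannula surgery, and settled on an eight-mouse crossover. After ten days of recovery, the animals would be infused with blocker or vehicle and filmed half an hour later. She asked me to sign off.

I asked for a revision, because her allowance is probably far too small. Baseline rates hold up after intraperitoneal saline, but pontine cannulation with a recent infusion can leave just one arrest in twenty. She should plan on 0.8 per vehicle session. Eight mice could then reveal a large increase, but detecting a halving would take about sixty. Since evidence for this drop is sparse, she should count arrests in pilot animals before implantation, after healing and after vehicle. If they collapse, she needs to raise the vehicle rate before testing the blocker.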